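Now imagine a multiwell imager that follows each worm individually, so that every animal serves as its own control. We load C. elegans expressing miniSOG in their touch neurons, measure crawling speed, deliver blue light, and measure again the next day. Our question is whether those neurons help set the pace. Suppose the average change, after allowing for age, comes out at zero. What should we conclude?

A hasty report would call the neurons dispensable, mistaking "unchanged" for "normal." These transgenic worms can already crawl badly before the light comes on, and pairing each animal with itself cannot reveal that. We have this from one strain, and not every lab finds it, so look at your own. Load transgene-free siblings and wild type into neighboring wells, all hermaphrodites on food, and compare starting speeds. If the carriers start level with both, interpret the change. If they start slower, put the zero aside and use a different line or acute silencing.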